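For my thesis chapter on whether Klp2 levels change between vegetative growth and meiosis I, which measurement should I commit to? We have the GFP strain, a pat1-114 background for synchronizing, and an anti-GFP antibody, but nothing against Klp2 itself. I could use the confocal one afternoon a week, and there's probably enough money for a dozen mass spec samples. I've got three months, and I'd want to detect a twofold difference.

Commit to quantitative anti-GFP western blots. They can resolve a twofold change, and you can afford to repeat them.

1. Spend three weeks building and checking the strain, ideally a pat1-114 diploid with both klp2 copies tagged. Confirm the band against an untagged control and establish the linear range with twofold dilutions.
2. Run a pilot. Starve of nitrogen overnight at 25°C, restore nitrogen and shift to 34°C. Sample every 20 to 30 minutes from about three to six hours, using DAPI to locate meiosis I.
3. Collect four independent experiments in month two, using TCA extraction to limit proteolysis. Include vegetative cells of matching ploidy, starved cells, and a pat1+ vegetative culture at 34°C to separate meiosis from starvation and heat effects.
4. Use fluorescent detection if available and normalize to total protein, since housekeeping proteins can change in meiosis. Report the fold change with its confidence interval.

Use your confocal afternoons to check the result in normal zygotes and mitotic cells. This matters because pat1 meiosis is somewhat abnormal, and vegetative cultures are mostly in interphase. Klp2-GFP can be partly defective despite normal growth and spore counts, lengthening the metaphase I spindle. Using red tubulin, compare spindle length and timing in about 20 tagged and 20 untagged cells per division. If they differ, measure fluorescence in an unaffected phase and note that native levels may differ.

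If the band is too faint by week three, make imaging your main measurement, summing whole-cell GFP and subtracting autofluorescence. I'd reserve mass spec for a targeted assay if you suspect the tag alters stability, as untargeted runs may miss Klp2.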